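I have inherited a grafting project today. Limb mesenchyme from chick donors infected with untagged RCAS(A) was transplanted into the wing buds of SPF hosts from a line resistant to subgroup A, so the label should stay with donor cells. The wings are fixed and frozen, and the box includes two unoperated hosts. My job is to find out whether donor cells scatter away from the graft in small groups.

Ordinarily I would stain for Gag and call every positive cell donor-derived, provided the unoperated hosts were blank. But resistance to infection does not mean the hosts lack endogenous proviruses. These commonly make Gag in SPF embryos, sometimes in groups of just a few cells, exactly what I would mistake for migrants. Flockmates differ, so two blank hosts cannot vouch for the others. The evidence comes from heads, and I do not know the rate in wings. I can check by staining every fifth section from additional unoperated wings.

I need a marker that only the vector supplies. The endogenous loci are subgroup E, so I will stain subgroup A envelope with chicken anti-A antiserum, starting at 1:5000 overnight at 4°C, followed by fluorescent anti-IgY. The reagent has little documented validation, so I will test infected tissue, uninjected Gag-positive tissue and a secondary-only slide. My fallback is an in situ probe for the A-specific regions of gp85.

I will measure distances only for envelope-positive cells.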